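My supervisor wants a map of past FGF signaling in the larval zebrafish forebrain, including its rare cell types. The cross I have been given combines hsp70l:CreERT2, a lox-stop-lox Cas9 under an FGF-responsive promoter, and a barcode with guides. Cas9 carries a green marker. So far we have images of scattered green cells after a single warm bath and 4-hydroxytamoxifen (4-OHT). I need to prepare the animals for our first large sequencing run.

Above all, I need to book a thermocycler and give these embryos 16 short heat pulses while they sit in 4-OHT. CreERT2 appears only transiently after warming, which probably leaves most cells locked each time. A couple of extra baths far apart would hardly help, and rare populations could look falsely negative. Where the pathway is widely active, cycling may raise editing from around 20% to around 80%.

The first day starts with 35 minutes at 37°C when the embryos are 8 hours old. They then spend the night at 28.5°C in 10 µM 4-OHT.

When they are 24 hours old, I will pipette one barcode carrier into each PCR tube with 100 µl of the same drug concentration in embryo medium. Each of the 16 cycles holds 37°C for 25 minutes and 28.5°C for 45. Lid heating stays off, and I must come back after cycle four to renew the solution.

At about 48 hours, they go into dishes for a final four hours in 10 µM 4-OHT at 28.5°C. Then I rinse them and keep the green larvae.

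I cannot assume that a thinly supported schedule transfers to an FGF line, so a pilot comes first. At three days, I will amplify head barcodes, inspect a gel for shifts, and sequence them beside those of once-shocked siblings and cycled, drug-free siblings. The latter should show no edits. Mortality should not rise noticeably, but I will watch through day six. I will also block FGF signaling for the entire induction in one group, sample a tissue with little promoter activity, and track the green signal to estimate how long recording lasts.

The price is bigger deletions, with perhaps a fifth of barcodes too short to map. I will preserve short fragments and state that fraction separately. Matching edits will not prove shared ancestry, and if we later want sparse labels or smaller deletions, I will return to one pulse.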